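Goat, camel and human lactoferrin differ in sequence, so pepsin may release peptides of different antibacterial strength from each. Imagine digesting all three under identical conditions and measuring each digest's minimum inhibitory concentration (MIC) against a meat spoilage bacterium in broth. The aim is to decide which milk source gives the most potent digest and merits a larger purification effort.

An MIC describes the digest after stopping, so heat-stopped MIC = pH-stopped MIC × F, where F is the effect of that choice. For bovine lactoferrin against at least one Latilactobacillus sakei strain, F is about 20. Dividing one species' heated MIC by another's cancels F only if both share it, which is not known here. Identical heating therefore cannot guarantee a fair comparison. You can measure F on split digests matched for pH, salt and volume. For this ranking, replace 80 °C for 15 minutes with gradual addition of 1 M NaOH to pH 8.0 in all three.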